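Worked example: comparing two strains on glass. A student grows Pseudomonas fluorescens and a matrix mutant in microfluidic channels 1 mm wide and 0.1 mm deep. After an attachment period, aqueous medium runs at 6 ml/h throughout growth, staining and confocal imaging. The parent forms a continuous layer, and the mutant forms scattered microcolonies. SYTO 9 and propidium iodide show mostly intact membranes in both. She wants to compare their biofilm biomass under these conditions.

The channel is only 0.1 mm deep, and depth enters the wall shear stress as a square. The stress is approximately 6μQ/(wh²), where μ is viscosity, Q is flow, w is width and h is depth. With a viscosity of 0.001 Pa·s and a flow of 1.7 × 10⁻⁹ m³/s, it comes to about 1 Pa.

Sparse clumps deserve suspicion in deep, slowly fed channels, where the stress may be a thousand times smaller. There, unattached cells linger and are counted as biofilm, making a poor coloniser look better than it is. Such channels need an identical faster flush before imaging. In this example, strong flow has swept the glass continuously, including during imaging, so the visible microcolonies are already withstanding it. An extra flush is unnecessary, and the stains have addressed viability.

The student should proceed normally. She applies one thresholding method to all stacks, calculates biovolume per unit area, averages fields within each channel and compares strains across independent runs. She reports the ratio as the mutant's biofilm defect at about 1 Pa.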